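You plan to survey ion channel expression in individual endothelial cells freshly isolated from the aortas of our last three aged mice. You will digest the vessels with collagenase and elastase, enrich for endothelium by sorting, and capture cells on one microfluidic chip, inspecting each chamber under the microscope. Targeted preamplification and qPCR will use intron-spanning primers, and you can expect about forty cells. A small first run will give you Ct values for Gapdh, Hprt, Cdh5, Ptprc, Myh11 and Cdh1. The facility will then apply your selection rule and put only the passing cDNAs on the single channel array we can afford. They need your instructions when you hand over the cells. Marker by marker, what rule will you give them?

With about forty cells and no more mice, every good cell wrongly rejected is a permanent loss. Each marker therefore has to justify its power to exclude.

It is tempting to require both housekeeping genes, but that habit comes from bulk RNA, where thousands of cells average out bursts of transcription. A small, quiescent endothelial cell may hold only a few Hprt transcripts, and reverse transcription can miss them all. Requiring Hprt would probably discard healthy cells and bias the survey towards those richest in RNA. Gapdh is more abundant, but it also fluctuates, and its processed pseudogenes can defeat intron-spanning primers. Cdh5 should be plentiful, and detecting it shows both endothelial material and working chemistry.

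Could sorting and microscopy make the exclusion markers unnecessary? They should remove most wrong cells and obvious doublets, but a tightly attached leukocyte or smooth muscle fragment could escape notice and contribute misleading channels. Digestion also releases RNA, however, so a trace of Myh11 should not condemn a cell. Its strength relative to Cdh5 is more informative. Epithelial contamination is unlikely from a cleanly dissected aorta, leaving Cdh1 little to catch.

I would tell the facility to take chambers containing one intact cell and require Cdh5 at any Ct within their normal detection limit, with a proper amplification curve. Hprt should be recorded but never used to reject a cell, even when undetected, and the same goes for Gapdh. Ptprc excludes a cell if its Ct is less than the Cdh5 Ct plus five, and Myh11 follows the same rule. Weaker or absent signals pass. Cdh1 is recorded only. Every passing cDNA goes on the array. My one precaution is to flag cells with trace Myh11 or Ptprc, so that channels confined to them are not called endothelial. I am confident about not requiring Hprt, and less sure of the five-cycle margin, which is a judgement.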